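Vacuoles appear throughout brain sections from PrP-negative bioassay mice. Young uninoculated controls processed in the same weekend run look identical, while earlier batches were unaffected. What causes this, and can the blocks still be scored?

This is almost certainly processing artefact, most likely from sitting in 70% ethanol during the weekend delay, which vacuolates white matter especially. Check the processor log. If there was no alcohol hold, look for overheated wax or exhausted reagents.

Don't use these blocks for lesion profiles, because recutting or reprocessing won't remove the holes. They should still serve for PrP immunostaining and GFAP, ideally with a positive control from that run. Record vacuolation as unassessable for the whole batch, and base infection status on immunostaining and blots.

If you need scores, process any tissue still in formalin on a weekday, trying a control first. For future weekends, hold the cassettes in formalin.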